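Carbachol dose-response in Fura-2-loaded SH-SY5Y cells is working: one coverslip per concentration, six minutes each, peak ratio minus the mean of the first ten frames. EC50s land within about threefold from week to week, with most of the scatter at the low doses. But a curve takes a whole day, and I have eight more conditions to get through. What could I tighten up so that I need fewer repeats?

The biggest gain would come from putting several concentrations on each coverslip and normalising each cell to its own maximum, since at present every point carries its own differences in loading and cell density.

I'd give five ascending concentrations, such as 0.3, 1, 3, 10 and 30 µM, centred on your EC50, then finish with 1 mM. Apply each for 20 to 30 seconds, wash for three to five minutes and use the baseline just before each pulse. That gives a curve in about half an hour. Check it once against your existing curves, because desensitisation and store depletion can shift it. If they do, use just one or two test doses plus the maximum per coverslip.

Near threshold, cells tend to respond all or none, so average 50 or more, including those that only respond to the maximum. Make dilutions fresh from one aliquoted stock, and keep flow, temperature, confluence and passage range consistent.

Check a buffer-only run too, since the 340 and 380 signals can fade unequally, making the ratio drift. If that rivals your low-dose responses, record a longer baseline, fit an exponential to the pre-stimulus ratio alone and divide each trace by the extrapolated curve, scaled to start at one.

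Run a control each day and compare shifts in log EC50, which cancels much of the weekly variation. Fix the bottom of the fit at zero, and start with three or four independent days, testing several conditions on each.

If you can borrow a plate reader with injectors and only need population responses, use that instead. All eight conditions could fit on two or three 96-well plates.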